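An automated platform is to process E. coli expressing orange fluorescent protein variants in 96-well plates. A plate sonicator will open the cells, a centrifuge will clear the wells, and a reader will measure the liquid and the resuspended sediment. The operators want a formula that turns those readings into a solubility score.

Each liquid reading arises from released soluble protein, D, plus unpelleted fluorescent aggregates, A. With background removed, volumes matched and sediment reading P, the score is (D + A)/(D + A + P). It reflects solubility only assuming complete lysis and negligible A. Bright proteins can be mostly insoluble, and bench experience is that sonication can increase A. Labs' results differ, so test your platform by splitting cultures between sonication and B-PER detergent and spinning identically. Default to B-PER alone for provisional scores, and confirm winners by size-exclusion chromatography.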